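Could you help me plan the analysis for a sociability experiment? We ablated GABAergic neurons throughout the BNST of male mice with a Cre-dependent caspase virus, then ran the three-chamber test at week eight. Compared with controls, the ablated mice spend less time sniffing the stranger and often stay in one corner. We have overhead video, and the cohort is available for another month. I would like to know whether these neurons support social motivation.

First establish what the brain is doing while a mouse sits in that corner. This ablation can cause epilepsy within one to two months, and unfamiliar surroundings seem to trigger attacks. A mouse that is seizing or recovering will sniff little, whatever its social interest.

1. Have a blinded observer check your footage for facial twitching, nodding, forelimb clonus and falls.
2. Most importantly, repeat the test with synchronized video and EEG in both groups. Use frontal and parietal screws with a cerebellar reference, sampling at 1 kHz. Include several home-cage days and the transfer.
3. Compare each pause with baseline and control traces, looking for spikes or large discharges followed by flattening.
4. Report how many mice seize. Calculate sniffing as a fraction of observed time, with and without the periods from seizure onset to EEG recovery.

The evidence for a novelty trigger is only observational, so compare your home and test recordings. A surviving deficit could still reflect chronic epilepsy. For now, report reduced sniffing after ablation, with seizures as a possible cause.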